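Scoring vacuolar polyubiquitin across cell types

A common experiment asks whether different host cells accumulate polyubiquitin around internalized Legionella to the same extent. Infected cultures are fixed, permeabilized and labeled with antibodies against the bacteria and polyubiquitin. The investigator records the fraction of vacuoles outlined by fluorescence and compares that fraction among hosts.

A hurried count could mistake rings hidden by cytosolic staining for reduced recruitment. Such masking is disputed among laboratories for U937 cells and unproven for Drosophila Kc167, so check each host yourself with wild-type and dotA bacteria.

Use intact cells first, and keep that preparation if the controls differ clearly. They usually do in mouse bone marrow-derived macrophages and U937 cells, where about 55–80% of wild-type vacuoles are positive. Should bright cytosol conceal the positive control, disrupt all hosts gently, remove nuclei by slow centrifugation, and stain the vacuoles left in the supernatant.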